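Blotting with an antibody against glutamate chains is meant to show how well the enzyme TTLL11 modifies tubulin. In cultured human cells, however, the enzyme also modifies an unknown protein that runs between the tubulins, so defective mutants can seem active. Whatever lands in an expected size window tends to inherit the expected name.

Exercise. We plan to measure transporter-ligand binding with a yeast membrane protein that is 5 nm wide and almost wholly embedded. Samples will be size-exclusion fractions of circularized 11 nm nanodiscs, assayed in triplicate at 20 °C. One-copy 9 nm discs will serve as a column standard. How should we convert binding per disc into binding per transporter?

Solution. The divisor is at risk of coming from apparent size alone, which unlike particles can share. The standard's elution window corresponds to the tubulin region, and a two-copy disc could be the stranger within it. Dividing by one would then double the apparent binding per transporter. Unlike the blot's bands, these particles might stay together however well you run the separation.

With a barrel channel, two-copy discs can elute behind one-copy discs and match singles in a smaller scaffold, probably because added protein displaces lipid from a fixed belt. For this transporter that is only a suspicion, but two copies would crowd the 9 nm bilayer. Keep the peaks separate, count copies by cryo-EM, and check against twice the transporter-to-scaffold molar ratio from calibrated densitometry. Divide by that measured number.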